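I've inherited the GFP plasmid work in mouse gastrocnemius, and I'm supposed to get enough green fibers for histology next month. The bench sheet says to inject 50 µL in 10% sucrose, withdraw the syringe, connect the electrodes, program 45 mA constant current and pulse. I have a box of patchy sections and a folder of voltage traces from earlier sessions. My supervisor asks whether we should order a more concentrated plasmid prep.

Before buying DNA, I should fix the order of operations. Connecting and programming must take minutes, and the sucrose won't last that long. Its job is to lower conductance so that our fixed current generates more field. I'd have guessed that 50 µL would hold conductance down, but living muscle undoes around two fifths of the drop in a minute and the rest by five. Even the first minute could lose me half the expression.

So I'll do all the setup first. I'll measure uninjected conductance at our settings, allow double that voltage and arm the unit. With the electrodes mounted on the needle, I can inject and fire straight away from the middle of the bolus, noting the seconds elapsed and keeping them consistent.

Each trace gives me G = I/V, and baseline G divided by pulse G approximates the relative field. If that is one or less, I'll look at timing, placement and leaks.

The evidence on recovery speed is slim, so I'll first try zero, one and five minutes in separate muscles, scoring both conductance and GFP.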